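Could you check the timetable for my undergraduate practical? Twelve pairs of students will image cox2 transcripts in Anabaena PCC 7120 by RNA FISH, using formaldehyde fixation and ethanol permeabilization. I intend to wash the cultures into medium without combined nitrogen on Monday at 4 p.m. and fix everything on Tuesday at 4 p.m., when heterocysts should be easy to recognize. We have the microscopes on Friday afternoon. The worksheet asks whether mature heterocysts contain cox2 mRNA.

In this strain, ethanol-permeabilized heterocysts give cox2 signal up to about 20 hours after nitrogen removal, show none at 24 hours, and label again at 48. Your Tuesday harvest falls right in the gap, and the class would answer "no" from slides that cannot settle the question. The change that matters most is adding a Wednesday harvest.

1. Keep the Monday start, and draw all samples from one culture. Fix on Tuesday at 8 a.m. for developing cells at 16 hours, on Tuesday at 4 p.m. for the gap, and on Wednesday at 4 p.m. for mature cells at 48 hours.

2. After formaldehyde, give every batch the same 70% ethanol treatment: one hour at room temperature, 3–5 hours at 4°C, and one more hour at room temperature. Choose one cold interval and stick to it. Expect the 24-hour heterocysts to stay blank even with this treatment.

3. On Thursday, divide each batch three ways and hybridize with the cox2 probes, a ribosomal RNA probe, or no probe. The last shows students the background fluorescence.

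4. On Friday, have them classify cells before opening the probe channel. Dim chlorophyll alone suggests a proheterocyst, while dim chlorophyll with a thick envelope in brightfield is scored as mature. Some of Wednesday's positives will look fully mature, and students should not rename them proheterocysts just for being labeled.

5. Have them consult the ribosomal slide before interpreting any blank. Wherever vegetative cells label and heterocysts do not, that harvest says nothing about heterocyst expression. A claim that the transcript has gone would need RT-qPCR confirmation.

Stay with this strain, transcript and preparation, since a substitution would mean piloting the timing afresh. Book the technician for all three harvests, and base the worksheet's question about mature cells on Wednesday's sample.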